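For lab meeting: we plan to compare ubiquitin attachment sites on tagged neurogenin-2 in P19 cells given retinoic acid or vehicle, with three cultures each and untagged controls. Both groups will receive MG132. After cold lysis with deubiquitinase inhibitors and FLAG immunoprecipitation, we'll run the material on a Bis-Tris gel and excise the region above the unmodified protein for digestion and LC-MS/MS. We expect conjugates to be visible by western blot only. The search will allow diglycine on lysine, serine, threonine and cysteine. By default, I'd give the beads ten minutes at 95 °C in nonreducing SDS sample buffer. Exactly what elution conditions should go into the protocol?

The search includes three kinds of linkage, so I need an elution that preserves the weakest. Lysine isopeptides tolerate boiling. Serine and threonine esters are vulnerable to alkali and heat, and cysteine thioesters are also cleaved by thiols. Omitting reductant helps, but ten minutes at 95 °C could still hydrolyse some of these bonds or let ubiquitin transfer to nearby nucleophiles, especially in the usual Bis-Tris loading buffer at about pH 8.5.

Some ester conjugates would probably survive, but material visible only by western leaves little margin. Partial loss could push those sites below detection and give a convincing lysine-only map in both groups. Neither replicates nor untagged controls would expose that.

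Would cooler elution cost more than it saves? SDS disrupts FLAG binding without boiling, and a second elution should recover much of the remainder. Peptide elution would release less antibody, but may recover sticky polyubiquitinated protein poorly. Residual deubiquitinases are a small concern after inhibitors and washing, particularly in SDS with an alkylator. The near-neutral gel is suitable. I therefore favour mildly acidic SDS with gentle warming, although the exact time and temperature are my judgement rather than a known optimum.

The same chemistry applies after the gel. Routine hot DTT treatment would strip the thioesters I had just preserved, and iodoacetamide can create adducts that mimic diglycine.

Boiling carries a real, avoidable risk of erasing the non-lysine sites, so I would specify two elutions of ten minutes each at 37 °C with shaking, each in one bead volume of 50 mM Bis-Tris pH 6.5, 2% SDS, 10% glycerol and 10 mM fresh N-ethylmaleimide, with tracking dye and no reductant. Pool them and load immediately, without further heating or running-buffer antioxidant. Carry that protection through digestion by working near pH 7 without DTT or iodoacetamide, and allow for N-ethylmaleimide adducts in the search.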